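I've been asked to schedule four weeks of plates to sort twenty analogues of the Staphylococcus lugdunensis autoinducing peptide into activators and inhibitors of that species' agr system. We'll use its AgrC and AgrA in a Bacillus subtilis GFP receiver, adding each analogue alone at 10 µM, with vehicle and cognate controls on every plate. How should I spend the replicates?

Day-to-day drift comes to mind first, but the controls on each plate let me track it. What bothers me more is that every replicate shares one substitute host. If a receptor behaves differently there, repetition just makes the wrong label look secure. I could spend a month filing useful inhibitors as activators.

I don't know that this receptor misbehaves, but S. aureus AgrC-I does. In B. subtilis, its native inhibitor AIP-III produces around 70% of the cognate response, for no established reason, and basal AgrA activity can squeeze the window to about twofold. So I can't borrow either direction or effect size from the native species.

Week one goes to uninduced, induced-vehicle and saturating-cognate controls, any known inhibitors alone, and inducer titration if needed. That window and its scatter will set the replicate number. In week two I'll test all twenty alone and against cognate peptide, including the apparent activators. Week three is for dose–response curves. I'll reserve week four for an S. lugdunensis reporter, starting with anything that activates alone but inhibits in competition.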